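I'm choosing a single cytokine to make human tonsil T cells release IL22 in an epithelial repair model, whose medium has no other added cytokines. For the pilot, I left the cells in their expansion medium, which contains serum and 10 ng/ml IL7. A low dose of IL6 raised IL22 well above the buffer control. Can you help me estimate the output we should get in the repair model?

Normally you would subtract buffer and extrapolate, but that credits IL6 with any boost from IL7, which your model lacks. IL7 can amplify IL6 while leaving controls quiet, although evidence beyond one mouse line is lacking.

Wash the cells and compare 0, 1, 10 and 50 ng/ml IL6, with and without IL7. Subtract each arm's own zero-dose value, and base your estimate on the IL7-free arm. Compare IL22 per living cell too, and include a positive control in both arms, so that poor survival isn't mistaken for weaker secretion.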